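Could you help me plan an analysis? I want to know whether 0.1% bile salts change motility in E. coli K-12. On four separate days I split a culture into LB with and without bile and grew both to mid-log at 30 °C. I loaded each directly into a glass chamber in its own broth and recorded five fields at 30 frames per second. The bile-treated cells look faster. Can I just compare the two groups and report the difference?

Yes, a direct comparison is appropriate. Bile causes trouble when motility is read from soft agar halos, because it can soften the gel and increase spreading without any change in the cells. Your cells were filmed in broth, so there was no gel to weaken. They also remained in their treatment throughout, so recovery after washing is no concern.

1. Convert pixels to micrometres with a stage micrometer, and confirm the frame rate from the files.

2. Check that paired recordings used the same temperature and focal depth, since temperature and nearby surfaces affect swimming. Exclude fields with obvious bulk flow.

3. Hide the treatment labels and track all videos with the same detection settings and minimum track duration. Inspect some tracks by eye to make sure that the software follows single cells.

4. Calculate each cell's speed as path length divided by elapsed time. Apply any smoothing equally to both groups, because positional jitter adds apparent distance.

5. Set one rule for separating swimmers from cells showing only Brownian motion. For each culture, calculate the motile fraction and the median speed of the swimmers. Keeping these separate distinguishes more cells swimming from cells swimming faster.

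6. Combine the five fields into one value per culture for each measure. You have four independent pairs, however many cells you tracked.

7. Subtract the control value from the bile value for each day. Plot the four differences and report their mean with a 95% confidence interval. Assuming roughly normal differences, this is the mean ± 3.18 × s/2, where s is their standard deviation.

If the interval for speed lies above zero, report that cells grown and observed in 0.1% bile salts swam faster under these conditions. If it includes zero, give the estimate and say that the direction remains uncertain.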